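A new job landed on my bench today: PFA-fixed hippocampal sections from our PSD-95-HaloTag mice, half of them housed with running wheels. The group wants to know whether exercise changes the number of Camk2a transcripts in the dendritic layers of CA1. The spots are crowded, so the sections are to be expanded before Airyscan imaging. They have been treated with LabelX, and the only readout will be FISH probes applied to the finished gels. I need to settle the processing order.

The spots in these images will come from probes hybridized to RNA, which LabelX links directly to the polymer. That decides whether I can soften the tissue safely.

Softening is a concern when the measurement is a HaloTag dye, held in place only by its protein. Digestion or hot SDS can then carry signal away. For that job at twofold, I would expand lightly anchored, unsoftened sections in a high-acrylamide, low-acrylate gel in water, testing one first because labs disagree on how well it works.

These mice do carry the tag, but nobody is measuring it. My targets stay attached when the proteins are cut up, and digestion helps the gel swell evenly and lets probes in.

I will therefore follow the ordinary expansion FISH procedure. I will cast the gels, digest with proteinase K, wash, hybridize and image in the usual low-salt buffer, keeping everything RNase-free. After inspecting the first gel for distortion, I will measure each expansion factor and report counts per original tissue volume.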